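A nanoparticle researcher would naturally assume that fucoidan, a scavenger receptor blocker, can only reduce particle uptake by macrophages. Yet saturating doses in serum-free culture can increase uptake of bare polymer particles, for unknown reasons, masking the blockade of coated ones. The measured change is the net result of all a reagent's actions.

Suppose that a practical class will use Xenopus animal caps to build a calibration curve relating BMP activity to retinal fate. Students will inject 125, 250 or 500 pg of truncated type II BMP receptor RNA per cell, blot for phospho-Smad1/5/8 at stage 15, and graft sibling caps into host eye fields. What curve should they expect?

The horizontal axis records just one action of the blocker, so any other that grows with dose will silently bend the curve. The unplotted action here is suppression of Activin/Nodal–Smad2 signaling, probably through shared ligands and receptor partners. At 500 pg, most phospho-Smad2 can disappear while nearly half the BMP signal remains.

The resemblance to fucoidan is one of logic only, and the error runs the other way. Dual blockade promotes retina in caps, so the curve may climb more steeply than BMP loss alone would justify.

Because findings differ among laboratories, the class should test this. Add 0, 30 and 60 pg groups, and probe every sample for phospho-Smad2 as well, loading 20–75 µg of protein prepared with phosphatase inhibitors. Include 100 µM SB431542 as a reference for Smad2 inhibition. End the BMP curve where phospho-Smad2 drops below control variation. If that excludes every effective dose, present the curve as a response to dual inhibition.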